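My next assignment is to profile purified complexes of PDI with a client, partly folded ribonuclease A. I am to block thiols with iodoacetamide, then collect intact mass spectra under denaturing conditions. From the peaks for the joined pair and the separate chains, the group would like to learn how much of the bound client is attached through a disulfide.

I can't assume that free chains were never bonded. Purified 1:1 Ero1–PDI runs mostly unlinked on gels despite N-ethylmaleimide blocking, yet mostly linked once PDI's resolving Cys400 becomes alanine. My client and reagent differ, so I need to check. I'll compare linkage, calibrated for ionization differences, with the partner ratio from a reduced aliquot. If linkage falls well short, I'll test each resolving-cysteine mutant separately. Neither the ratio nor a mutant tells me wild-type bonding, so I'll list them separately and report the wild-type linked fraction as a minimum.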